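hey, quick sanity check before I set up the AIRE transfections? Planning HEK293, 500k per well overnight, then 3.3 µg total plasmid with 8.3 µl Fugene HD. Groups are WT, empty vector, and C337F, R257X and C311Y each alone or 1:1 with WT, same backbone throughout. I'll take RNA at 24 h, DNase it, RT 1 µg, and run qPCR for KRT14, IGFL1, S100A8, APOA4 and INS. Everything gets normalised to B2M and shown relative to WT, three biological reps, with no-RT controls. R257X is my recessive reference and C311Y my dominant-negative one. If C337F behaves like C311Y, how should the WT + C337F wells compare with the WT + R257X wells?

This assay relies on cells having little endogenous AIRE, supporting induction of its targets, and taking up both plasmids together. HEK293 cells suit those requirements. Although they are not thymic epithelium, they respond to transfected AIRE, and premixed plasmids largely enter the same cells, allowing mutant and WT subunits to assemble together.

One concern is dosage. At 3.3 µg total, each mixture contains only 1.65 µg of WT plasmid, so falling below WT alone does not establish dominance. However, the two mixtures have the same WT dose and backbone, so that reduction cancels when they are compared directly.

Another is that R257X expressed from cDNA escapes the usual splicing-dependent nonsense-mediated decay and retains the CARD oligomerisation domain. It could in principle interfere with WT, but would have to do so about as strongly as C311Y to erase the contrast. That is unlikely for this recessive reference, and the WT + C311Y wells will show the available separation.

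If C337F behaves like C311Y, WT + C337F should give clearly lower target expression than WT + R257X, close to WT + C311Y and shifted towards empty vector. WT + R257X should retain substantial induction, roughly half to nearly all of the WT level depending on saturation, while each mutant alone should be near baseline. The size of the gap will vary by gene and be clearest for the most strongly induced targets. The design can go ahead as planned.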